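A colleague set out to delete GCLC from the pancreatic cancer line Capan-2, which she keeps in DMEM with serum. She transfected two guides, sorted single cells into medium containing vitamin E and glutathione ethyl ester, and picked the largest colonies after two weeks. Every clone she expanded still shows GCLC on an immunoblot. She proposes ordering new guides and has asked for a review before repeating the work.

Change the medium before blaming the guides, because true knockouts probably died. Vitamin E seems logical, since GPX4 uses glutathione to prevent ferroptosis. However, GCLC-null pancreatic cancer cells die largely by apoptosis, without a build-up of lipid peroxides. The ethyl ester is also unreliable, as even millimolar amounts can leave intracellular glutathione depleted.

The repeat should go as follows.

1. Prepare medium with 3 mM reduced glutathione and 100 µM β-mercaptoethanol. For 100 mL, use 92 mg of glutathione freshly dissolved in water and 182 µL of 55 mM β-mercaptoethanol. Having both matters most, since glutathione alone sustains a few days of growth but scarcely any colonies.
2. Keep both present during sorting, expansion and all later culture. Starting at transfection and refreshing every two to three days are reasonable but untested precautions. A thriving pool is no reassurance, because wild-type cells partly rescue their neighbours.
3. Save the small, late colonies. Knockouts lag even when supplemented, so picking the largest favours cells that retain GCLC.
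4. Confirm clones by sequencing and immunoblotting. Their glutathione should remain low even in this medium.
5. Withdraw the supplements from a sample and follow viability and BODIPY C11 oxidation for 96 hours. Compare no addition, the combination, 10 µM vitamin E and 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. Expect full rescue from the combination, partial rescue from the caspase inhibitor and none from vitamin E. If lipid peroxides rise and vitamin E helps, add ferroptosis protection.
6. Test any other medium against the combination at 1,000–3,000 knockout cells per 60 mm dish, scoring colonies on days 10 and 17.

The doses are workable but not optimised, and they come from only two lines. Findings vary among laboratories, so she should treat step 5 as part of the job.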